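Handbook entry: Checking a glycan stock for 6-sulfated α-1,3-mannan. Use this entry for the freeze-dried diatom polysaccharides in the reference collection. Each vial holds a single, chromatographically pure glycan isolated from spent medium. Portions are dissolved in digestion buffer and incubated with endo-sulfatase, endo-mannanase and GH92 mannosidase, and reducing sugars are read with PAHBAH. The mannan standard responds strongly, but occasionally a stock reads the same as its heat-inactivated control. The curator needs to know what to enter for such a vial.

Enter "not detected" and proceed without further cleanup.

1. Confirm the vial's description. Active enzymes can fail on merely concentrated, desalted exudate, which needs anion exchange first. These stocks are already pure, so the accompanying polymers suspected of causing that failure are gone.
2. Keep the PAHBAH reading. It registers mannose-6-sulfate, the main product, whereas a free-mannose assay would need an additional exo-acting sulfatase.
3. File the standard and control readings, because they establish enzyme activity and background.
4. Limit the entry to this mannan, since differently structured ones could escape digestion.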